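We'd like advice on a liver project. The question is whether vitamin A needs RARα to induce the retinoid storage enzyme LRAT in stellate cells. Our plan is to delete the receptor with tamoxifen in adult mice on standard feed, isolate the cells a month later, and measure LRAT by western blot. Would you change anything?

First check in wild-type mice that withholding vitamin A lowers stellate cell LRAT and that refeeding restores it. In some mouse brain vessels, deleting RARγ on chow leaves much Stra6, although its early induction mostly requires that receptor. Liver may behave differently, but a persistent band alone wouldn't establish independence.

If diet moves LRAT both ways, deplete, give tamoxifen, then refeed, retaining depleted mice of each genotype. Compare refed minus depleted band intensity between genotypes, which tests induction over that interval only. Run the diet pilot before injecting any knockouts.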